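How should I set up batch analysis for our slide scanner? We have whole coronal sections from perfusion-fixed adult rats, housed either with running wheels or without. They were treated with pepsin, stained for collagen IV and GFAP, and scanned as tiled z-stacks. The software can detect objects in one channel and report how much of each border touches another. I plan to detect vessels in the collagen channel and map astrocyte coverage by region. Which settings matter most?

Your choice of detection channel matters most. In this preparation, vessels thickly wrapped in GFAP often show little or no collagen IV, even in healthy rats after pepsin. The software will skip them and tend to report low coverage. No threshold recovers an unstained stretch.

Label your existing maps "coverage of collagen-positive segments". To measure all vessels:

1. Stain spare sections with an independent vessel marker, such as an endothelial antibody, and verify that it runs unbroken through dense GFAP.
2. Detect vessels from that channel alone, without filling gaps with GFAP.
3. Measure the offset between the marker and clearly apposed processes, and use that contact distance for the whole batch.
4. Report 100 × vessel surface within that distance of GFAP / total vessel surface, per region and rat.

Other labels need checking too. In mice, tomato lectin can leave much of the vasculature unmarked, and fluorescent gelatin perfusion can shrink the GFAP-positive area.

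Evidence for the collagen gaps is limited and qualitative, so rerun both housing groups using only collagen-positive segments to see how large your error would have been.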